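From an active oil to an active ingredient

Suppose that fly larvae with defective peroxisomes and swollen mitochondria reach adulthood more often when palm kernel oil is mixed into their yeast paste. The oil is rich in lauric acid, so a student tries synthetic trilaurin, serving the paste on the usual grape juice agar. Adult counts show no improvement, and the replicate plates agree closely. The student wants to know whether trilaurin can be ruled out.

It cannot be ruled out until the agar has been considered. Juice agar commonly contains nipagin, an antifungal that can injure mitochondria. Together with slight toxicity from a synthetic fat, it may erase the whole benefit while the natural oil still works. An ingredient shared by all plates need not affect all treatments equally.

Pour fresh agar with and without nipagin. On each, offer plain paste, trilaurin paste and oil paste at the original doses, to both mutant and healthy larvae. Start with at least five plates of 25 first instars per condition, and note microbial growth.

For each agar, benefit is supplemented survival minus plain-paste survival. Masking is the benefit without nipagin minus the benefit with it. Estimate its uncertainty across plates. Losses among healthy larvae point to harm from the preparation.

Rescue on nipagin-free agar shows that trilaurin suffices there, whereas equal improvement on every paste shows only relief from nipagin. Continued failure calls for checks of purity, dose, uptake and combinations. Masking has been documented in just one mutant, and its mechanism remains untested.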